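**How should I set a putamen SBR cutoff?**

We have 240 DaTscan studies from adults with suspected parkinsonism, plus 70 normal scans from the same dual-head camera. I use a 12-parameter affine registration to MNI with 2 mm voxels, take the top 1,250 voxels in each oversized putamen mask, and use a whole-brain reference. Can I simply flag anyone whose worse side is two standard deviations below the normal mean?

**Accepted answer:** First replace 1,250 with **round(1250 × DET^0.6)** for each scan, where DET = abs(det(A[:3,:3])) and A maps native millimeters to MNI millimeters.

An affine fit scales the striatum in proportion to the whole head, but real striata scale only as about intracranial volume^0.4. Your small-headed patients thus arrive in MNI space with unusually big striata. Their top 1,250 voxels are a more selective sample, which raises SBR and can lift an abnormal scan over your cutoff. Large-headed patients get the opposite error. The exponent 0.6 compensates for the leftover size difference.

Expect DET near 1.4, mostly between 0.9 and 2.0. Values clustered near 0.7 suggest an inverted matrix, and an eightfold discrepancy suggests voxel scaling. Make sure your masks hold well over the largest count, which is about 1,900 at DET = 2.

Recompute SBR as the selected mean divided by the reference, minus one, and only then derive your cutoff. Your normal distribution should tighten, and its correlation with DET should weaken, though probably not to zero.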